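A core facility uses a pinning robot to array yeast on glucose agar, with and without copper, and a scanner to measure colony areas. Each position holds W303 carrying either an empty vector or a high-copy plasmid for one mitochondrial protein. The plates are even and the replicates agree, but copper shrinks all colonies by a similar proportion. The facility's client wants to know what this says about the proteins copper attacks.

**1. Do equal colony sizes clear these proteins of involvement?**

They do not. A colony grows larger only if the added protein relieves a limitation, and W303 may already have capacity to spare. Ferredoxin is a copper target, yet its protective effect shows in BY4741, whose respiratory regulator Hap1 is faulty, and disappears when HAP1 is supplied. More replicates would not remove that obstacle.

**2. How should the array be rebuilt?**

Move the plasmids into BY4741 and choose a dose that leaves control colonies small but growing. Divide each copper-treated area by its untreated area and compare with empty vector across three independent runs. Include a HAP1-complemented set, because the host effect has support from only one protein-metal pair. Keep hits that fade in that set, and test them for iron loss. Avoid hosts lacking Sod2 or methionine sulfoxide reductases, where protection can reverse or vanish.

**3. What if the client requires W303?**

Pin strains with partially functional alleles onto a dose that hardly affects the parent. Reducing a target's activity can reveal sensitivity even where increasing it does nothing.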